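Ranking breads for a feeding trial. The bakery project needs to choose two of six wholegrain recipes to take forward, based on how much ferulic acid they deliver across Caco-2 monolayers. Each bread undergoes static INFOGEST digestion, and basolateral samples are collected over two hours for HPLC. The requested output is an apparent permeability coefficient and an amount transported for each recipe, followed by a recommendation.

A ranking is meaningful only if the monolayers stay tight. Otherwise, the most disruptive digest may win.

1. Run a water digest through every step, so that effects of the digestive fluids can be distinguished from those of bread.
2. Centrifuge finished digests at 4,500 × g for 10 minutes at 4°C to remove solids.
3. Ultrafilter supernatants at **3 kDa**, using 4,000 × g for 60 minutes at 4°C. Do not substitute 10 kDa. Although it removes intact enzymes, its filtrate can sharply depress transepithelial electrical resistance (TEER) at 1:10 despite normal MTT viability. Centrifugation alone needs roughly four times more dilution, which costs signal.
4. Measure ferulic acid on both sides of this filtration, because unequal losses would distort the ranking.
5. Filter at 0.22 µm for sterility and keep at −80°C.
6. Dilute 1:10 in serum-free, phenol red-free DMEM. This generally preserves the barrier. Tolerance of 1:5 is food-dependent and must be demonstrated.
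7. Pilot every bread for two hours on washed monolayers, reading TEER immediately before and after. Include medium-only wells to account for washing. The supporting evidence is narrow and other labs' results are mixed, so this check is compulsory, particularly for fatty or polyphenol-rich recipes.
8. Calculate 100 × (treated after / treated before) / (control after / control before). Require 80% or more, together with at least 80% of control viability.
9. Dilute further after any failure. Suspect digestive fluid residues if water fails, and released food compounds if only bread fails.
10. Run transport at one dilution that all recipes pass, so that they are comparable. Calculate Papp = (dQ/dt) / (A × C₀), where dQ/dt is the basolateral appearance rate, A is insert area, and C₀ is the measured starting apical concentration. Rank by amount transported, using only inserts that remained tight.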